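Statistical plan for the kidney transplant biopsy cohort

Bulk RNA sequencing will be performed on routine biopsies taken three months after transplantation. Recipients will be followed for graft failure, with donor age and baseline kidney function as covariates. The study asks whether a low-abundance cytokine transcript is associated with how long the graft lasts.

Rationale. A lone hazard ratio cannot show whether a finding depends on how reads were quantified. Such dependence is known for the weakly expressed gene LHFPL5 in two TCGA cancers. Its relevance to graft biopsies is uncertain, so we will check directly, using a procedure chosen for practicality and not for demonstrated superiority.

Measurements. Reads will be processed separately with RSEM and with STAR gene counting. RSEM is fixed as primary before outcomes are released. Both outputs will be normalized and logged once. Only recipients with both values and complete clinical data will be included.

Analysis. We will compute the Spearman correlation and the percentage of recipients classified above the median by one source and below it by the other. Each measure will be rescaled as (value − mean) / standard deviation. Two Cox models will share the same recipients, covariates and stratification.

Reporting. Both hazard ratios per standard deviation will appear with 95% intervals, pipeline names and agreement statistics. Matching conclusions will be described as robust to the processing tested, with replication left to another cohort. Otherwise, the RSEM estimate will stand, and we will state that the finding is sensitive to quantification.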